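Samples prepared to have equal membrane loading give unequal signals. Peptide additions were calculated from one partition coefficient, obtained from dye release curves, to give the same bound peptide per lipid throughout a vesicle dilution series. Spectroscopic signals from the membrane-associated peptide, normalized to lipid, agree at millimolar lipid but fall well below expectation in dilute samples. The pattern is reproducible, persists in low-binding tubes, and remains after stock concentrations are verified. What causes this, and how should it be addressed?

Most likely, the partition coefficient from dye release overestimates binding. At millimolar lipid nearly all the peptide binds, so an error in the coefficient hardly matters. In dilute samples much more stays free, and the same error leaves the membranes underloaded.

1. The coefficient may not transfer from the leakage assay. Release depends on pore formation and kinetics as well as binding, so even a good fit gives only an apparent value. It can be severalfold too high, though that may not hold for your peptide. Measure binding directly with dye-free vesicles in your spectroscopy buffer, using tryptophan fluorescence or CD. If tryptophan emission shifts on binding, fit each blank-subtracted spectrum with two log-normal bands, fixing the free band's position and width from a known concentration of peptide in buffer. Multiply that concentration by the sample-to-reference ratio of free-band amplitudes to get free peptide, F. The bound ratio is r = (P − F)/L, where P is total peptide and L is lipid concentration.

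2. The coefficient may not be constant. Bound cationic peptide reduces attraction to the surface, while oligomerization can favor binding, so it may rise or fall with peptide or lipid concentration, and a Gouy-Chapman correction alone may not suffice. Measure K = r/F near your target ratio across the dilution series, interpolate, and add total peptide = rL + r/K. Check conventions first: divide a mole-fraction coefficient by 55.3 M, and use total or outer-leaflet lipid consistently.

3. Dilute samples may equilibrate slowly or lose peptide to the cuvette, which low-binding tubes won't prevent. A signal that rises with time calls for longer incubation. One that drops on transfer to a fresh cuvette calls for passivating the surface.

The quickest test is to add concentrated vesicles to a dilute sample, bringing it to millimolar lipid, and correct for dilution and scattering. If the signal per total peptide recovers to the fully bound value, the missing peptide was available but unbound.

For an empirical fix, titrate peptide at three or four lipid concentrations and find the total needed to reach the same lipid-normalized signal in each. Plot that total against lipid and interpolate your doses. The slope gives the bound ratio and the intercept the free concentration only if K stays constant along the series. Failing that, pellet sucrose-loaded vesicles and measure bound peptide directly, or work where binding is nearly complete.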